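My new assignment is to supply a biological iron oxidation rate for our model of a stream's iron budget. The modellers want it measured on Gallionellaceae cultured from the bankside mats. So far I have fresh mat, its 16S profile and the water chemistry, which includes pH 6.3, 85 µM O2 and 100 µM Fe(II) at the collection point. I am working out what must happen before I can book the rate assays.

The rate depends on which organism I enrich, so I need stream conditions where cells collect. Semisolid tubes run too low in oxygen and iron, and in liquid, cells sink with their oxides onto oxygen-starved FeS. I will therefore slant the FeS plug on a plain agarose base, leaving an exposed shelf, and add liquid matching the stream's major ions under air. Using blanks, I will tune plug size or liquid depth toward field O2 and Fe(II) at the shelf. This can still miss the dominant lineage, so I will check the culture's identity before measuring rates.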